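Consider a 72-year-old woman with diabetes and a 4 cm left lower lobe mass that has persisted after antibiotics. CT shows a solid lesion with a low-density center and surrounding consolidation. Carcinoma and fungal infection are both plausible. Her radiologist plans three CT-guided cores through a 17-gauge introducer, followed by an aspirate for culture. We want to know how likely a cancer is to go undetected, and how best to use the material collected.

A mass like this can mix tumor with necrosis and inflammation. Cores cut narrow tracks through it and may contain no viable tumor. Let m be the probability that they miss an existing cancer. If all the aspirate is cultured, the procedure also misses with probability m.

Suction gathers loose cells around the tip, so it fails for partly different reasons. Let r be the probability that it shows cancer when the cores have missed. Examining both gives:

P(miss) = m × (1 − r).

The gain, m × r, does not require the aspirate to outperform cores. With m near one in ten and r near one half, misses fall to about one in twenty.

Therefore, after coring, attach a 10 mL syringe to her introducer and aspirate before withdrawing. Reserve unfixed portions for microbiology, put the rest in formalin for a cell block, and accept malignancy in either specimen.

The value of r rests on thin evidence. Estimate it locally as the fraction of confirmed, core-missed cancers with positive blocks. Because r is below one, a suspicious mass still needs investigation after negative results.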